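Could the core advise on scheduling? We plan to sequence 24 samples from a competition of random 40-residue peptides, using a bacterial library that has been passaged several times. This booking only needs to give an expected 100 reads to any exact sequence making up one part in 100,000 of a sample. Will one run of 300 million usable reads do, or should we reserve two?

Reply: A passaged pool can hold many slightly altered copies of one founder, which matters whenever entries are treated as independent evidence. In a peptide hit rate, such a family votes many times, skewing the estimate and narrowing its interval.

Your library may well contain these families, but your target is defined by an exact sequence's share of the sample. At a given share, it draws the same expected reads whether it has two hundred relatives or none.

The ordinary calculation therefore holds. You need 10 million reads per sample, or 240 million altogether. Reserve one run and pool the samples equally, which gives about 12.5 million each.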